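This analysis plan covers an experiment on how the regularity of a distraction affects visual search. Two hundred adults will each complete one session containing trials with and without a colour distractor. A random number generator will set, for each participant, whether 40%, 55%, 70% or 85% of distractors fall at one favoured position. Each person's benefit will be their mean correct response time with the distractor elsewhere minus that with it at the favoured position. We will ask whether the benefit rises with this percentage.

We will regress the benefit on the assigned percentage and report the slope with a 95% confidence interval.

Extra safeguards are needed when such a benefit is correlated with an ability that participants bring with them. People who are strongly captured have more to suppress, so the benefit can inherit any link between capture and that ability. Its reliability can also depend on a few extreme individuals. That kind of question requires adjustment for capture, using distractor-absent trials, and reanalysis without bivariate outliers.

Our predictor is allocated at random, so pre-existing distractibility can be related to it only by chance. The slope describes how group means change with the manipulation, and does not require a stable ranking of individuals. Noise in the benefit will widen the interval without biasing the slope.

We will therefore fit the regression without a capture covariate. We will inspect residuals as usual and use heteroscedasticity-consistent standard errors, because higher percentages leave fewer trials at the other positions. A figure will show the mean benefit and its interval for each of the four groups.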